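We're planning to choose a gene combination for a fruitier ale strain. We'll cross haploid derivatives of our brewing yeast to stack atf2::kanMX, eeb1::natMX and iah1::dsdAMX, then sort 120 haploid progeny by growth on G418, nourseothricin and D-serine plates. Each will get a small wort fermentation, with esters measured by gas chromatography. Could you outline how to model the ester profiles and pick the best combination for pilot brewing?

Your IAH1 genotypes will depend entirely on D-serine plates. Such dsdAMX calls can be wrong in a tenth or more of progeny, which is worse than antibiotic scoring. That figure comes from one locus in a laboratory cross, so measure it in your brewing background before fermenting.

Random, symmetric errors of 10% would shrink the IAH1 effect and its interactions by about a fifth, which could reorder your best combinations. Well-behaved parents and 1:1 segregation would not exclude this.

1. Choose 20 D-serine-positive and 20 negative progeny across the antibiotic classes. Test them and both parents by PCR for the intact and deleted alleles.
2. If all agree, the error rate is below about 7.5% at 95% confidence. Test more if you need to separate close contenders.
3. If any mismatch is confirmed, review the medium and type all 120, trying three-primer colony PCR first. Leave unresolved genotypes missing.

Then regress each ester on the three genotypes and their interactions, and send PCR-confirmed strains of the best predicted combination to the pilot brewery.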